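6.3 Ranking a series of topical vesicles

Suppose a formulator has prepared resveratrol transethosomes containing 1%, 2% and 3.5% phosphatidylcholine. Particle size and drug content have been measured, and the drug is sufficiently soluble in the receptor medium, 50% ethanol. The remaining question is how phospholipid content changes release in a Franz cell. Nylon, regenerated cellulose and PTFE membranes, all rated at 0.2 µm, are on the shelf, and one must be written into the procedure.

A membrane must be judged with the formulations it will actually meet. Materials indistinguishable with dissolved drug may interact differently with vesicles, particularly lipid-rich ones, and so rank them differently. Choosing the widest gap between solution and vesicles can select the worst offender.

Presoak all three materials in receptor medium for an hour. On each, run every transethosome and a solvent-matched solution of equal concentration, about six times apiece, for eight hours. Calculate

Q = (CV + vS)/A,

where C is current concentration, V receptor volume, v sample volume, S summed earlier concentrations and A area. Against √time, the linear slope is the rate and the squared horizontal intercept is the lag. Determine retained drug by sonicating membrane pieces in ethanol for 15 minutes.

Without interference, between-membrane rate ratios should stay roughly constant across compositions, as judged by their confidence intervals. Slow release accompanied by prolonged lag and elevated retention disqualifies a material. Prefer low retention and brief lags throughout, but test the receptor for lipid, since speed does not establish accuracy. The resulting order need not hold in skin.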